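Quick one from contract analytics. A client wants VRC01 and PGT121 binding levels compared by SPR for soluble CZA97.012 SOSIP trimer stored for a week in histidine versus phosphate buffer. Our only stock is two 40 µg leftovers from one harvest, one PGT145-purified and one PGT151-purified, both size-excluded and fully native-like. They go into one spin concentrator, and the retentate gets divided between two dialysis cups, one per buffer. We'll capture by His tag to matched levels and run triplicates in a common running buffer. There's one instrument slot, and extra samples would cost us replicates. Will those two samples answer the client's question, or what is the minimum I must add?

The obvious worry is that purification history could masquerade as a buffer effect. PGT145 and PGT151 can select trimer populations that differ in glycosylation or conformation, even when both look fully native-like, and those populations need not bind the test antibodies equally. Had each leftover gone into its own buffer, the comparison would be uninterpretable. Here they share one concentrator before being divided, so both cups receive the same mixture. Any leached antibody or damage from concentration is shared as well.

Pooling could dilute an effect confined to one population, but the client has asked about storage buffer, with no request to separate purification routes. Both stocks are native-like trimer from the same harvest, and their mixture is a reasonable test material. Running them separately would spend replicates on a different question.

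Unequal recovery from dialysis could also imitate lost binding. Capturing to matched levels handles that, and using the His tag avoids selecting molecules by either epitope under test. Histidine can compete with capture on nickel surfaces, but dilution into running buffer and matching the captured amount leave little route to a false difference. The common running buffer likewise removes direct effects of pH or composition during antibody binding. Material is ample, since even half of the nominal 40 µg per cup would cover these captures.

A fresh reference would show whether both samples had deteriorated equally, but that is unnecessary for comparing them after a week. The triplicates measure assay precision for one stored aliquot per buffer, which is proportionate to this request.

Yes, those two samples will answer the client's question, and you need add nothing. Pool, divide, store and run the triplicates as planned. I am confident that this is a fair comparison of VRC01 and PGT121 binding after a week in the two buffers.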